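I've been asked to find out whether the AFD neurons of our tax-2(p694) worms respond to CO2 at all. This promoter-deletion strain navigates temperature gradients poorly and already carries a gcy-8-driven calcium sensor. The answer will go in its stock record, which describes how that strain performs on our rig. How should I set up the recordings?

A regulatory mutation with a behavioural defect makes me wary, because a gene that's merely turned down can keep working. Read as a null, p694 would suggest that AFD's late calcium rise doesn't need TAX-2: the rise is enhanced there, yet absent in the true null, for unknown reasons.

But that mistake requires a claim about life without the protein, and the stock record makes none. If leftover TAX-2 supports a response, these worms still respond. A null couldn't change my entry.

So I'll image the existing strain beside wild type at ordinary exposures, since p694 leaves the sensor normally bright. I'll use 10–20 animals each, three-minute pulses of 3% CO2 in 21% O2, and mock switches, then record the dip, late rise and removal spike separately as properties of this strain.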